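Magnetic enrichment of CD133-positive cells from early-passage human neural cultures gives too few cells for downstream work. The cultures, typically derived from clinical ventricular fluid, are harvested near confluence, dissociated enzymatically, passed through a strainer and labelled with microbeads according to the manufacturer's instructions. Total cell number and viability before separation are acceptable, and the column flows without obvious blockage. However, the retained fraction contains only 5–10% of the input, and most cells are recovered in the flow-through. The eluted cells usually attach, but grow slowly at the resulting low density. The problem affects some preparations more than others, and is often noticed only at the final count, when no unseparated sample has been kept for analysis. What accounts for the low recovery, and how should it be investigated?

The likeliest explanation is that the cultures contain few CD133-positive cells. Retaining 5 to 10% of the input would be good recovery if only about 10% were positive, and without an unseparated sample that cannot be distinguished from failed capture.

On the next run, count and stain the input, flow-through and eluate for CD133, CD45 and viability, using an antibody that the beads do not block. Include a known positive, such as Caco-2 cells.

- Few positives in the input suggest a mixed or differentiating culture. Harvest at 60 to 70% confluence with fresh growth factors. If the fluid comes from washouts for preterm haemorrhage, check whether poor preparations came from lavage, which tends to give a lower CD133 fraction even after several passages. If so, request the first draw before irrigation and culture it alone.
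- Weak staining that improves with gentler harvesting indicates epitope loss. Compare the current enzyme with brief Accutase or EDTA on sister wells.
- Many positives in the flow-through indicate poor capture, often of dim cells. Check bead age, labelling volume and column capacity, then pass the flow-through over a fresh column.
- Positives missing from both fractions suggest washing losses or incomplete elution. Plunge firmly, away from the magnet.

Plate the eluate at about 50,000 cells per cm² on laminin, however small the well, with 10 µM Y-27632 overnight. Keep the flow-through growing too. If it is largely SOX2- and nestin-positive, enrichment may be unnecessary; otherwise, expand further to gain cell numbers before separating, or use fluorescence sorting.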